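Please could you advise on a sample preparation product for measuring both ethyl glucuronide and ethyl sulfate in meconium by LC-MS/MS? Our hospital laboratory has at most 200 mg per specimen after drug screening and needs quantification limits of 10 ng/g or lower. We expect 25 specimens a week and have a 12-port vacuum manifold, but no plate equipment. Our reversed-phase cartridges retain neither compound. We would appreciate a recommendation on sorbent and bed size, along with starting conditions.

I recommend aminopropyl silica cartridges in the 100 mg/1 mL size, such as CHROMABOND NH2, with the two analytes eluted separately. Biotage ISOLUTE NH2 and Agilent Bond Elut NH2 are alternatives, though the separation may need adjusting between brands. They retain both compounds by polar interaction and weak anion exchange, and fit your manifold. A limit of 10 ng/g is realistic on a reasonably sensitive instrument, with EtG the harder analyte.

Start with 100 mg of meconium, leaving enough for a repeat. Add EtG-d5 and EtS-d5, homogenise thoroughly in 0.5 mL of methanol and sonicate for 15 minutes. Add 1 mL of acetonitrile to strengthen retention, then vortex and centrifuge to prevent clogging.

Make the solutions fresh. Condition with 1 mL each of methanol and 1% aqueous formic acid, which charges the sorbent. Load at about 1 mL/min, wash with 1 mL of methanol and dry under vacuum for 3 minutes.

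Elute EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. This leaves EtG and meconium interferences bound, whereas ammonia in methanol releases them all together. Only then wash off the interferences with 1 mL of 1% formic acid in methanol, followed by 1 mL of methanol. Dry for 3 minutes and elute EtG into a separate vial with 1 mL of 3% formic acid in methanol.

Evaporate the fractions separately under nitrogen at 50 °C, since mixing them wet forms ammonium formate, which suppresses the signal. Combine the residues in 100 µL of 0.1% aqueous formic acid and centrifuge. At full recovery, 10 ng/g gives 10 ng/mL. Inject 5 to 10 µL onto a column suited to polar compounds, such as an HSS T3 started at 1% organic. Use matrix-matched calibrators, as matrix effects can remain.

Before validating, spike six blank meconiums before and after extraction and compare with neat standards to distinguish losses from suppression. Analyse the flow-through and washes too. If EtG escapes during loading, add more acetonitrile, and if it appears in a wash, reduce that volume or its acid strength. Brown extracts can be passed in water through your existing reversed-phase cartridges to trap pigment.

If suppression remains excessive, try a polymeric strong anion exchanger such as EVOLUTE AX, 100 mg/3 mL. It tolerates water washes, but EtS needs a stronger eluent, such as dilute HCl in acetonitrile.

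Allow three or four manifold loads weekly, including calibrators and controls, and freeze specimens promptly, because bacteria can alter EtG concentrations.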